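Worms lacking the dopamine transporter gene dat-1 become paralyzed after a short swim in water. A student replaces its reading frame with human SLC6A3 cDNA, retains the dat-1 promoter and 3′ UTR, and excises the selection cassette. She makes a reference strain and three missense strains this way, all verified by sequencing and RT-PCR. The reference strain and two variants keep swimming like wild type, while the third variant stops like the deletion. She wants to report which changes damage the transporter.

Question 1. When can a verified human knock-in resemble a deletion even though its protein could do the job?

This can happen when the expression design does not support rescue. Sequencing establishes the edit and RT-PCR establishes transcription, but neither establishes adequate protein. Reference human PTEN behaves like a null between the daf-18 promoter and 3′ UTR. It does rescue at single copy when the native promoter is followed by GFP::T2A, PTEN, the unc-54 3′ UTR and a retained selection cassette. The evidence is limited to that gene, and a protein shortage is suspected but unproven. The warning sign is failure of the reference sequence itself, which would justify testing an extrachromosomal array and trying that whole layout.

Question 2. Does the student need to redesign her strains?

She does not, because her reference strain swims like wild type. One copy between the native flanks evidently supplies enough working transporter for this assay. The variants share that design, so a reproducible difference from reference can be attributed to their coding changes.

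Question 3. How should she complete the analysis?

First, she should confirm the defective variant in an independent line, to exclude a stray mutation. Second, she should include a null made with the same guide and homology arms, plus a known inactive transporter variant in her existing layout. Third, she should assay all strains with wild type on the same day, matching their age and swimming time. Fourth, she should divide the number paralyzed by the number tested, treating separately grown plates as replicates. Fifth, she should verify that the gap between reference and null comfortably exceeds replicate variation and that the inactive control resembles the null. Finally, she should compare each variant with the reference humanized strain.

If the pattern holds, she can report that the third variant impairs function and that the other two show no detectable defect in this assay.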